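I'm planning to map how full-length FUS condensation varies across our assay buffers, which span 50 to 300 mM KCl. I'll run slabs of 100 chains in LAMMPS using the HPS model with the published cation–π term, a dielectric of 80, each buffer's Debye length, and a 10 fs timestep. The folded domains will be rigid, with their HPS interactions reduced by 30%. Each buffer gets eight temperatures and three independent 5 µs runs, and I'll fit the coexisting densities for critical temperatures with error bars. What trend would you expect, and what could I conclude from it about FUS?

I would expect a weak trend, perhaps only a few kelvin in critical temperature, and I am not confident of its sign. Your Debye length falls from about 1.4 to 0.55 nm across these buffers. That weakens attraction between the arginine-rich regions and acidic residues, but also weakens repulsion from the net positive charge of FUS, so the effects partly cancel.

The larger issue is that screening is the only way KCl enters your model. The hydropathy contacts and the added cation–π term, which supply most of the cohesion, are independent of salt. In real solutions, salt can also alter hydration, bind to residues and change cation–π contacts. You could therefore obtain a nearly flat curve either because FUS is insensitive to KCl or because its sensitivity lies in interactions you have held fixed. The simulations would look the same in both cases.

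The numerical choices worry me less. A 10 fs timestep and 100 chains are reasonable for this model, and three 5 µs runs should reveal whether a slope exceeds sampling noise. The rigid domains, their 30% scaling and the fixed dielectric affect absolute critical temperatures, but are shared across buffers and are less likely to dominate the comparison. Tight error bars, however, would say nothing about the missing salt effects. You could conclude how screening affects this model, but could not infer that your buffers are equivalent for FUS.

To get the map you want, I would replace the full simulation grid with a direct measurement of saturation concentration in each buffer. At your assay temperature, equilibrate the same full-length protein preparation, spin down the condensates and quantify what remains in the supernatant. That measurement responds to everything KCl does to the protein.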